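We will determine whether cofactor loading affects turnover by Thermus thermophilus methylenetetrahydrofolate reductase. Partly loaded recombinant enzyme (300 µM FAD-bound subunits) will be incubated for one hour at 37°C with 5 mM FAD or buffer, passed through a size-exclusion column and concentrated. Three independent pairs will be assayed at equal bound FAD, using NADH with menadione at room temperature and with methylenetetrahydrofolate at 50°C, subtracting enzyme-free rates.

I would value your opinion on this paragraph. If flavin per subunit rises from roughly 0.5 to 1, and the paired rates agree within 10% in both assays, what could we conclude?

I start with the normalisation. At equal bound FAD, the fully loaded sample contains about half as much protein as the partly loaded one. If the newly filled sites were inactive and the original sites unchanged, its rate would be about half that of its partner. Agreement within 10% is therefore informative.

Could the extra flavin merely be free FAD carried through the column? Starting from 5 mM, about 6% carryover would mimic the additional 300 µM of bound cofactor. But a properly run size-exclusion column should do much better, and free flavin counted as bound would lower the apparent turnover per flavin. The matching rates, especially with the folate substrate, argue against this. Measuring flavin in the concentrator filtrate would be an easy confirmation.

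I also wonder whether dilution, particularly at 50°C, could release the added FAD and make the preparations alike again. Yet losing that flavin would leave the reconstituted sample with about half as many active sites in the cuvette, again producing a mismatch. The flavin has also survived gel filtration, and 50°C is mild for a Thermus protein. Linear initial rates would leave me little concern.

Finally, could something other than the enzyme be limiting both rates? An assay that had run out of substrate or exceeded its measurable range could hide a twofold difference. That is unlikely in two different assays with ordinary initial-rate measurements, and showing that half the enzyme gives half the rate would settle it.

I would conclude that the empty subunits can be reconstituted into functional enzyme, and that average turnover per bound FAD is essentially independent of loading between roughly half and full occupancy under these two conditions. Activity per milligram therefore roughly doubles. There is no evidence of substantial catalytic coupling between sites, although cooperativity in FAD binding, or differences at other substrate concentrations or at the organism's growth temperature, remain untested.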